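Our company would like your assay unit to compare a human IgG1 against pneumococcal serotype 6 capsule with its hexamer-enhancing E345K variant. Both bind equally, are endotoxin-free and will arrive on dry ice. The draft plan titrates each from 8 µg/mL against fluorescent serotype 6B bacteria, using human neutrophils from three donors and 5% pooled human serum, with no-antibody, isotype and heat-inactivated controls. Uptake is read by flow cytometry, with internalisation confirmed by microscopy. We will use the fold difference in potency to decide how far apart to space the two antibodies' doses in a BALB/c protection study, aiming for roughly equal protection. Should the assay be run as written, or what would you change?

The quantity required is a potency ratio that will hold in BALB/c mice. Since binding is equal, any difference should arise through the Fc. E345K favours hexamer formation on the capsule, which promotes C1q recruitment and C3 deposition. The size of its advantage therefore depends on the complement supplied and on how much uptake the parent already achieves through Fc receptors.

Several possible errors are adequately covered. Microscopy distinguishes internalised from adherent bacteria, heat inactivation reveals complement dependence, and endotoxin is excluded. Pooled human serum may contain antipneumococcal antibodies, but the no-antibody control would expose that background. Three donors are reasonable for a paired comparison, and shipment on dry ice is routine.

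The species of the effectors is not covered. Human IgG1 engages mouse Fc receptors and mouse C1q, but the balance between these routes need not match that in humans, and mouse classical pathway activity is comparatively weak. A large advantage in human serum could therefore shrink considerably in the animal. Doses spaced by the human ratio would then underdose the variant, and the resulting unequal protection could be misread as a failure of the antibody. None of the planned controls would detect this, and further human donors would only refine the wrong ratio.

Both complement and cells must consequently come from the intended host. Mouse complement loses activity readily during handling, which could itself erase a real difference. Even a matched assay omits antibody distribution and clearance by liver and spleen, so its ratio remains an estimate.

Change the assay to BALB/c neutrophils and BALB/c serum, keeping the titration, controls and readouts, and space the doses by that ratio. Use freshly collected serum kept on ice. The risk that the human ratio would mislead is substantial, though unproven for this pair, and confidence that the mouse ratio will give roughly equal protection is moderate.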